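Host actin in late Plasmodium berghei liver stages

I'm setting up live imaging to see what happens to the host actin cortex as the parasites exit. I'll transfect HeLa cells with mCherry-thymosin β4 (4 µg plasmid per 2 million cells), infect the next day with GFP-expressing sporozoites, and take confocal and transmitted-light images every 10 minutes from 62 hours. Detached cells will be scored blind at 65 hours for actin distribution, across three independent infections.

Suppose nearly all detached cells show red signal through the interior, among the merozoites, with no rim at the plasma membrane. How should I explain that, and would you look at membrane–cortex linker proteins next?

Before explaining a missing rim, I ask whether this reporter would ever show one. Thymosin β4 binds monomeric actin and does not decorate filaments. Its mCherry fusion, whether free or carrying a monomer, should fill the accessible cytoplasm, even in a cell with a perfectly intact cortex.

Once the parasitophorous vacuole ruptures, merozoites mix with host cytoplasm. A soluble red protein will then lie between them, right out to the cell edge, with no peripheral enrichment. That is exactly the proposed image, and I would expect it from mCherry alone. Its appearance in nearly every detached cell therefore says nothing about whether the cortex has moved.

Could the reporter also alter actin? Thymosin β4 sequesters monomers, so strong expression can reduce filament content. Several days after transient transfection, expression will be variable and probably declining, so I would expect this mainly in the brightest cells. It is a secondary concern, because the pattern needs no perturbation to explain it.

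I would explain the result as a soluble monomer probe spreading among the released merozoites, and I would not move to linker proteins yet. I would repeat the imaging with a filament reporter, such as the utrophin calponin-homology domain or Lifeact at low expression, together with a plasma membrane marker. I would first confirm a rim in infected cells before rupture and in rounded uninfected cells, include mCherry alone, and check untransfected detached cells with phalloidin, collecting them gently because they float and are fragile. Starting earlier than 62 hours would help if many vacuoles have already ruptured by then. If a filamentous rim is present beforehand and then pulls away from an intact membrane, ezrin, radixin, moesin and the membrane PIP2 that anchors them become sensible next targets.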